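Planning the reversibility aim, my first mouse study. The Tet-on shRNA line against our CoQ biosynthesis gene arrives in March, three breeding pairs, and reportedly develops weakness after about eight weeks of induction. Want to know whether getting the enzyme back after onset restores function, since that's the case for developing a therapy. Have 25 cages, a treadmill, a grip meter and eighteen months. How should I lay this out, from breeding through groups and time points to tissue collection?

I'd induce to onset, then restore the enzyme by AAV while doxycycline continues, with withdrawal as a comparison. Dox inhibits mitochondrial translation and may hurt CoQ-deficient mice more than controls, so withdrawal alone could overstate a therapy's benefit. This may not hold in your line, so check in the pilot.

1. Spend months 1 to 6 expanding the colony, following the originating lab's cross and dox regimen (625 mg/kg chow is common). Keep about eight cages for breeding, leaving room for roughly 65 experimental mice at once. Have a core package an shRNA-resistant cDNA in AAV9.

2. Pilot with about 30 early offspring during months 4 to 8. Confirm onset, then measure grip, muscle protein and CoQ at zero, two and four weeks after withdrawal, because dox and knockdown can linger. Strength returning before the enzyme suggests dox contributes. Try three vector doses, seeking near-normal muscle expression without overloading the heart. Fix your onset definition and humane endpoints from this.

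3. Run two staggered cohorts during months 8 to 15, inducing at eight weeks old. Your main comparison is restoring versus empty vector in shRNA mice on continuous dox. Include shRNA mice withdrawn at onset, and littermates lacking the hairpin on both dox schedules. Budget 12 per group, balanced by sex, and refine that using pilot variance. Add six shRNA mice and six controls for collection at onset, a few uninduced carriers to check leakiness, and a few vector-treated controls for toxicity.

4. Weigh weekly, test grip fortnightly, and run the treadmill at baseline, onset and every four weeks afterwards. Acclimatise mice first and keep one blinded operator. Randomise by cage at onset and follow for twelve weeks. Move withdrawal mice into clean cages, as bedding and faeces carry dox.

5. Collect at a consistent time, at least 72 hours after exercise. Snap-freeze quadriceps, heart, kidney and brain for westerns and CoQ9/CoQ10 measurement, storing at -80°C away from light. Weigh gastrocnemius and freeze it in chilled isopentane for histology. This leaves three months for assays and slippage.

Make grip your primary endpoint. Improvement from onset supports reversal, whereas merely outperforming the empty vector group could mean halted progression. If only withdrawal works, check vector delivery and toxicity before blaming dox. If the enzyme stays suppressed after withdrawal in the pilot, try lower dox.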